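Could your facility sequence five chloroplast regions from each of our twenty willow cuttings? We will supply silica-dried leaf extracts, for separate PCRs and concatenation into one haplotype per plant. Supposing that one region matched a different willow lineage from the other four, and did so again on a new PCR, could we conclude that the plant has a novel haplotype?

We could run these, but that conclusion would be premature. Each haplotype is a composite of independent reactions, and only one would have been traced back to its source. In any such composite, the untested parts may come from another sample, however well they agree.

Here, four regions from a neighbouring cutting plus one authentic region would look like a new haplotype and pass your repeat. We know this hazard from mitochondrial assemblies. For chloroplasts it is a suspicion, which is easily checked.

The odd region could be the only one from the right plant, so its reproducibility says nothing for the rest. Please order new PCRs from the original extract for both the entire odd region and at least one of the others, covering sites that distinguish the lineages. If the odd one holds while the other changes, we should redo all five.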